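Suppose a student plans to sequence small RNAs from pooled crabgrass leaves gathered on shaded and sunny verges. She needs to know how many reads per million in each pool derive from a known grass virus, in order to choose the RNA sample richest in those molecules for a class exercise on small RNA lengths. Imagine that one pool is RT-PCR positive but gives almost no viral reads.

1. When would that low count mislead?

It would mislead if used to judge infection, since sequencing can miss pools of mostly positive grasses. Counting infections requires RT-PCR on all pools, then on individuals from positive pools.

2. Does that concern apply here?

No. She is measuring viral small RNA abundance, so the low count is her answer regardless of RT-PCR.

3. How should she proceed?

She should divide mapped viral reads by total sequenced reads, multiply by one million, and choose the sample with the highest value.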